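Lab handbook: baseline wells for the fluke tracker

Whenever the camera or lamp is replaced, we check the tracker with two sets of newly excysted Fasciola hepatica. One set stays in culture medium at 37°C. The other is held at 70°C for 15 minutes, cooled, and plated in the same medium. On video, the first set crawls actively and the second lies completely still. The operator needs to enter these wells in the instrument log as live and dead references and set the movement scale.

The usual practice is to log still flukes as dead, which fails in drug-treated wells because paralysed juveniles can live for days. Those wells need viability staining before anyone quotes survival. These references, however, were held at 70°C, which denatures their proteins and kills them outright. Label them dead and calibrate as normal.

1. Bring both sets to 37°C, because temperature affects crawling and uneven warmth can cause drift in the medium.
2. Use equal volumes and similar fluke numbers, so that the signals are comparable.
3. Film at least three wells of each set with identical settings, so that variation between wells is visible.
4. Average the heated wells to obtain the baseline, B. Any signal there is background, because dead flukes contribute no movement of their own.
5. Average the live wells to obtain L, and confirm that it lies well above B, since a narrow gap makes readings noisy.
6. Set relative motility to 100 × (reading − B)/(L − B), which places the references at 0% and 100%. Record the heating conditions to document the cause of death.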